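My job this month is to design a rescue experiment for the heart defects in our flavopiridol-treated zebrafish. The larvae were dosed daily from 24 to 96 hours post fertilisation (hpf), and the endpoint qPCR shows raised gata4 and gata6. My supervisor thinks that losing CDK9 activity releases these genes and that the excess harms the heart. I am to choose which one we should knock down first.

Before ordering reagents, I need to know whether inhibition raises these genes at all. Under daily flavopiridol, gata4 can drop first and exceed control only later, when Cdk9 protein has accumulated and polymerase II Ser2 phosphorylation has returned, around 96 hpf. A knockdown might therefore deepen an early shortage. The abnormal hearts settle nothing, since defects can outlast inhibition.

I will repeat the exposure and take RNA and protein from treated and vehicle siblings at 27, 48, 72 and 96 hpf. At each age, I will normalise phospho-Ser2 to total polymerase II and calculate treated over vehicle, with Cdk9 and a loading control blotted alongside. The first RNA sample with a ratio well under one gives the direction on which to base the rescue.

Blotting only the endpoint would leave a gap, since other CDK inhibitors can keep phosphorylation down in human cancer cells while a transcript bounces back within a day.

If our genes fall early, restoring them becomes the better hypothesis. It will remain provisional, because whole larvae may not reflect the heart and flavopiridol has other targets.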